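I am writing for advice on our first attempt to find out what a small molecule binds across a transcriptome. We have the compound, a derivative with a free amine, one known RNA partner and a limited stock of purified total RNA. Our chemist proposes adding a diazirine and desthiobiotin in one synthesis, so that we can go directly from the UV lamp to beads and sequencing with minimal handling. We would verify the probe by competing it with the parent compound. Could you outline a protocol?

Ask your chemist to leave desthiobiotin off the probe, even though RNA is scarce. That group or its linker seems to have a slight affinity for RNA generally, and photochemistry traps such encounters. Enough bystanders can be collected to conceal your partner in the sequencing, while your competition test still looks convincing. Tagging later costs about half the material but gives better discrimination.

Start with two syntheses. One is the ligand bearing a diazirine and a short alkyne, which can be added by acylating an amine with 4-pentynoic acid NHS ester. The other is identical except that it lacks the ligand.

For each reaction, refold 5–10 µg of RNA, set aside a known fraction f as input, and incubate with probe for 30 minutes. Expose to 365 nm light for 15 minutes and precipitate with ethanol.

Next, react the RNA for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Precipitate once more, denature, and allow an hour on streptavidin beads. Give two washes apiece with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer. Release the RNA in 95% formamide containing 10 mM EDTA for five minutes at 95 °C, and clean it on a column.

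Before making libraries, titrate from 10 to 100 µM and run RT-qPCR on your partner and two unrelated transcripts. Calculate percent input as 100 × f × 2^(Ct_input − Ct_pulldown). Choose the concentration that separates them best, since higher doses also lift background. The ligand-free compound should yield next to nothing, and parent compound should suppress only the partner.

Finally, sequence three replicates of each probe and compare them, removing rRNA if you need messenger RNA coverage. Real targets may rise less than twofold, so shortlist at log₂ fold change above 0.5 and adjusted p below 0.05, then confirm by competition.

These recommendations rest on one bacterial riboswitch system, so let your own titration check them.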